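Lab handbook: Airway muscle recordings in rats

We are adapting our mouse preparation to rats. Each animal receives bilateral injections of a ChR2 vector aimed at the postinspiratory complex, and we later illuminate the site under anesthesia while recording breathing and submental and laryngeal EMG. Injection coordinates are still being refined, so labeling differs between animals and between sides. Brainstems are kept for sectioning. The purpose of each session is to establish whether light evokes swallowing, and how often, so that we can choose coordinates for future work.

Never accept activity on both channels as sufficient evidence of a swallow. Sparse, uneven expression can leave the submental channel active while the two muscle groups fire out of order. Counting these events would make poor coordinates look successful.

1. Evoke swallows with water first, because each rat needs its own timing reference. If none occur, check anesthetic depth.
2. Give 25 pulses at each of five durations from 40 to 200 ms, spread across the breath. One duration cannot reveal whether bursts follow the light, and late expiratory pulses may miss swallows.
3. Calculate lag as laryngeal peak time minus submental peak time. A normal swallow has a positive lag, so a negative value exposes reversed order.
4. Note whether bursts outlast short pulses, and regress burst duration on pulse duration for each rat and pattern. A triggered swallow runs its own course, whereas the lookalike stays within the pulse and grows with it.
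5. Use the four categories below, because merging the middle two would conceal abnormal coordination.
   - A swallow has a positive lag, outlasts short pulses and has a slope near zero.
   - An atypical mixed response has clear bursts on both channels, a negative lag and a positive slope.
   - Laryngeal activation tracks the pulse and is mainly laryngeal. Flag cases where accompanying submental activity makes the call uncertain.
   - No response means that neither channel shows evoked activity.
6. Test the timing rules on water swallows. Do not demand equal size, since light-evoked swallows may be smaller.
7. Count labeled neurons on each side without seeing the EMG, to avoid bias. Compare response type with total count and imbalance, and report atypical animals separately.

The reversed pattern rests on limited evidence from anesthetized mice and may not carry over to rats. Check it against our own histology, and do not borrow cell count thresholds.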